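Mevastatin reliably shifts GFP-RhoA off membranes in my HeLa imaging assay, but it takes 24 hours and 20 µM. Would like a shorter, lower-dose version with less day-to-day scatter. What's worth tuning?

Check the drug form first. Mevastatin is usually supplied as an inactive lactone, and variable hydrolysis in culture could explain both the high dose and the scatter. Buy the sodium salt, or dissolve 4 mg in 100 µL ethanol, add 150 µL of 0.1 M NaOH and heat at 50 °C for two hours. Adjust to pH 7.2, bring to 1 mL for roughly 10 mM, and freeze aliquots. If yours is already activated, try pitavastatin, which is more potent and needs no activation.

Compare 0.3, 1, 3 and 10 µM at 8, 12, 16 and 24 hours against your current condition. Around 12 to 16 hours is a reasonable goal, because RhoA that is already prenylated has to turn over. To go faster, use inducible GFP-RhoA and add statin a few hours before induction, so most of the visible protein is made after prenylation stalls.

For scatter, fix the serum lot and seeding density, and use a stable, low-expressing line, since excess RhoA saturates RhoGDI. Score the membrane-to-cytosol ratio within a fixed brightness window.

Include a 10 µM geranylgeraniol rescue to confirm specificity. If you only need RhoA displaced, 5 to 10 µM GGTI-298 is an alternative, though it faces the same turnover limit.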